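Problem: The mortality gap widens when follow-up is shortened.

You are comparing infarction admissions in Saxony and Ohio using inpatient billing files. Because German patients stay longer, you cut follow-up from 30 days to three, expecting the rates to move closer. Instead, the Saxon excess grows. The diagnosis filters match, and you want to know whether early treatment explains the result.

Likely cause: Ohio hospitals may bill emergency department deaths as outpatient visits, while Saxon hospitals normally count them as inpatient stays. Saxony is penalized for including them, and a short window gives those earliest deaths more weight.

Check: Verify each billing rule and tabulate deaths by days since admission, calculated from dates. A much smaller day-zero share in Ohio suggests omissions.

Fix: Return to 30 days, with D hospital deaths among N inpatients. Obtain Ohio's emergency records and count E, the deaths without admission whose first diagnosis is infarction. Use (D + E)/(N + E) for Ohio, adding no transferred or released patients. If those records are unobtainable, drop all same-day stays, fatal or not, from both regions' death and case counts. This fallback understates mortality and loses information about early care.

Confirm: Standardize by age and sex with transfer handling unchanged, and report the original ratio beside the corrected one. Where both fixes are possible, check that they agree. Expect only part of the gap to close, and do not attribute the remainder to treatment without further evidence.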